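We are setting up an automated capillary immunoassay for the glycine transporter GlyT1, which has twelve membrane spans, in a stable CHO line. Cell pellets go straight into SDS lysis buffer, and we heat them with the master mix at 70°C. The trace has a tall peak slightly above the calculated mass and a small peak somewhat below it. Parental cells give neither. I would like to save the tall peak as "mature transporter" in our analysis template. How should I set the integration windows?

First find out which peak is the monomer, because a capillary receives the same preparation artifacts as a gel. Direct SDS lysis and heating can drive most of a multipass protein into an aggregate with an apparent size only about a quarter larger. That can resemble a mature glycoform, while unusual SDS binding puts the real glycosylated monomer below its calculated mass. Dropping to 65°C is no guarantee.

1. Split one harvest and process half as before.
2. Freeze-thaw the rest with protease inhibitors, then collect membranes at 100,000 g for 30 minutes at 4°C.
3. Solubilize overnight at 4°C in buffered saline containing inhibitors and 1% dodecyl maltoside. Spin again and keep the supernatant.
4. Denature in reducing SDS buffer overnight at room temperature, checking that your instrument tolerates the detergent.
5. Load both preparations in one run.

A peak that gains under harsh treatment while the lower one loses is probably aggregate. One that persists unchanged may be a real modified form. Set your windows from these traces, since sizes depend on the protein and separation system. Reserve "mature" until you have digested gentle extract with Endo H and PNGase F, denaturing at 37°C and including a mock digest.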